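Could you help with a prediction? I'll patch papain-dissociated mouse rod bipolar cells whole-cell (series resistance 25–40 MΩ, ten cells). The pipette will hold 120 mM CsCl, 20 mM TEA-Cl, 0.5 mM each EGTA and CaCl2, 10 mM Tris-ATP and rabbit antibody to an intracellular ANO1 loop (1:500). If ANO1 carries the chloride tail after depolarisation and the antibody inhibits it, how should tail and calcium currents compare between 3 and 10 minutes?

I first need to know whether the antibody can arrive in time. IgG passes slowly through 25–40 MΩ, but rod bipolar cells are small, so I roughly estimate a loading time constant of several minutes, with some extra delay to the axon terminal. That makes 3 minutes an early, partly exposed baseline and 10 minutes a reasonable time to see inhibition. An intracellular loop would be accessible from the pipette and protected from the papain.

Next I wonder about the equimolar EGTA and calcium, which alone would leave several micromolar free calcium. However, 10 mM ATP without added magnesium also binds calcium, bringing my rough estimate to about 1 μM. That could produce some standing chloride current and encourage rundown, but ANO1 is far from saturated at that level at negative voltages, so calcium entry should still evoke a tail. Rundown matters because losing calcium current would shrink the tail without any block. I would expect some, and the calcium current measurement will help show how much.

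Could any antibody preparation suppress the tail? A 1:500 dilution of a typical 1 mg/ml stock gives only about 13 nM IgG, with preservatives also diluted 500-fold. That seems too little to cause substantial nonspecific inhibition, particularly one that spares calcium channels. Matched nonimmune rabbit IgG would check this and reveal any spontaneous ANO1 rundown.

On your assumptions, I predict a clearly smaller tail at 10 minutes than at 3, probably with incomplete block, while the calcium current stays similar or declines only modestly. The ratio of tail current to calcium entry should therefore fall more than in control IgG cells. I would measure calcium current early in the step or near the chloride reversal potential, about 0 mV with a typical bath, so that losing chloride current does not masquerade as a change in calcium current.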